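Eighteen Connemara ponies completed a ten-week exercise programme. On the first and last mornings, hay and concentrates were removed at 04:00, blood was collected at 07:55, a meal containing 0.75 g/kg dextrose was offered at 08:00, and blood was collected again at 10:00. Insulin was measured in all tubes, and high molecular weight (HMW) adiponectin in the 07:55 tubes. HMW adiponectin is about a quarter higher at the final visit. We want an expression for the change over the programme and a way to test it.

Most people would first subtract each pony's starting concentration from its final one. We can see whether that works by writing down what contributes to a measurement.

1. Let R be a pony's resting HMW concentration, G any short-term increase caused by the test meal, and e the random error. The measured value is M = R + G + e.

2. Subtract the first visit from the second to obtain D = (R₂ − R₁) + (G₂ − G₁) + (e₂ − e₁). The first bracket is the quantity we want.

3. Consider when the second bracket matters. Two hours after an in-feed glucose dose, HMW adiponectin can be roughly 20–50% above its resting level, even with total adiponectin steady. A resting sample followed by a post-dose sample could therefore imitate an improvement. Because G differs among animals, no fixed factor would remove it.

4. Evaluate G for these ponies. The assayed blood was taken at 07:55 on both mornings, five minutes before the dextrose and almost four hours after feed was removed. That meets the requirement of at least three hours without hay or concentrates, so G₁ = G₂ = 0.

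5. Substitute to obtain D = (R₂ − R₁) + (e₂ − e₁). The plain difference estimates the resting change, and the usual paired analysis is right.

6. Calculate D for all eighteen ponies and apply a Wilcoxon signed-rank test. Drop any zeros, rank the absolute differences, sum the ranks of the positive differences, and compare that sum with its null distribution. Report the median change with a confidence interval alongside the p-value.

The increase of about a quarter can be reported as a change in resting HMW adiponectin, with no adjustment or further sampling. As in any before-and-after design, attributing it specifically to exercise would require controls.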